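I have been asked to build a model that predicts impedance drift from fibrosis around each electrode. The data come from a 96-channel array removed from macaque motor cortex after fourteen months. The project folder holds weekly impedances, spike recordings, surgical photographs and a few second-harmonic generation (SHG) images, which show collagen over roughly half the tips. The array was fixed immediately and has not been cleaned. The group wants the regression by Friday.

My predictor is only meaningful if that collagen surrounded the tips while the impedances were being measured. Normal pia also gives SHG, and it can tear away at removal and settle over tips that were in cortex. I could be assigning scar to half the array in error. Masking vessels would leave the collagenous membrane between them and discard my best clue to its origin. So the regression waits until I have done the following.

1. I will find one photograph of the cortex before insertion and another showing the array's position and orientation.
2. I will tile SHG stacks over the whole uncleaned array, using side views to locate tissue at the base, shanks and tips.
3. I will trace vessel walls in the view facing the tips.
4. I will draw the electrode grid on the pre-insertion photograph, mirror my traces and overlay them. This is the deciding step, because matching paths identify original pia. Shifted and rotated overlays should fit worse.
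5. I will read the recordings from matched electrodes. Large spikes support penetration, with pia displaced at removal. I need late sessions too, since meningeal growth can slowly lift an array. Poor recordings leave penetration uncertain.
6. I will add a nuclear stain. Highly cellular collagen running down from the base without clear vessels suggests new growth, though it is not diagnostic.
7. I will label each electrode's adherent tissue as pial, probably fibrotic or unresolved, keep pia out of the fibrosis score, and fit the model with and without unresolved electrodes.

Vessel matching has little validation, and a match cannot exclude coexisting scar. If the vessels or photographs prove unusable, I can report only collagen-rich adherent tissue of undetermined origin and position in vivo, and I cannot present the regression as an effect of fibrosis.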